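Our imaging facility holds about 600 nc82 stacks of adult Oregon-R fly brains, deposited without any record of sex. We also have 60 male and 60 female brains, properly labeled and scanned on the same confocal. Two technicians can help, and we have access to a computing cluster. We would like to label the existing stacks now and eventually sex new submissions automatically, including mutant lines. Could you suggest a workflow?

Your technicians can do the first job by eye, with accuracy near 100% on good preparations, provided they look at the male-enlarged protocerebral regions. Antennal lobe glomeruli are the familiar choice but give a weaker signal, and standard compartment volumes miss these regions because the boundaries do not coincide.

1. Assign 40 labeled brains per sex to training, and hide the labels of the rest for validation.
2. Screen all stacks for dorsal damage and faint centers. Ask future contributors to allow two to three days at 4°C for each of the primary and secondary antibodies.
3. Teach the three strongest features first, using raw slices matched for depth. In males, the ring surrounding the mushroom body peduncle is expanded, the arch spanning the dorsal protocerebrum above the central complex is thicker, and the lateral junction where they join is bigger.
4. Add the pars intercerebralis region at the dorsal midline, also bigger in males. Enlarged DA1 glomeruli and medial gamma lobe tips can reinforce a call. Female-enlarged regions are too modest and variable to deserve much weight.
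5. Test each technician independently on the hidden set, since visual scoring has support from only one laboratory. If errors are more than occasional, recheck landmarks and specimen quality. Otherwise, proceed to the archive.
6. For automation, nonrigidly register the training brains to a template averaged from both sexes. Calculate Jacobian determinants, which measure local volume.
7. Compare the sexes with voxelwise t tests. Permute the sex labels to choose a threshold giving a brain-wide error rate of 0.05, and keep the male-enlarged voxels as a mask.
8. Total each registered brain's volume within that mask, set a cutoff midway between the training means, and call larger values male. Validate on the withheld brains.

For mutant submissions, explain that the label describes sexual differentiation and may disagree with the chromosomes. Females lacking transformer function or expressing male Fruitless look male.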